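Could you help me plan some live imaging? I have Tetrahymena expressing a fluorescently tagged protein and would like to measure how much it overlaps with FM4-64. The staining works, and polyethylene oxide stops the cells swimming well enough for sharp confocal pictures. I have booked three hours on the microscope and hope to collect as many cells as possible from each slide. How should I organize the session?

Your images will record wherever dye collects while cells sit trapped under glass. As that time lengthens, particularly in polyethylene oxide, more cells can develop apparent multivesicular phagosomes that gather FM4-64 and could be miscounted as endosomes.

Plan on many short-lived slides. Viewing only the dye, focus through each cell for phagosome-sized bodies enclosing smaller vesicles. Capture and quantify only cells with few or none, following a rule set beforehand. The effect on overlap is unquantified, so track your scores and rejections against time on the slide.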